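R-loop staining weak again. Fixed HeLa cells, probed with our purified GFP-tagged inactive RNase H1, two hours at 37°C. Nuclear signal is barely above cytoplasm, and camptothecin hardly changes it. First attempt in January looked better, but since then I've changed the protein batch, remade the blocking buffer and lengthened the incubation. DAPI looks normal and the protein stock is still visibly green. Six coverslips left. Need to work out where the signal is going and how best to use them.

My best bet is the new protein batch. Green only tells me that GFP is folded, while the hybrid-binding domain could be clipped, misfolded or occupied by bacterial nucleic acid. Next is the blocking buffer, through wrong salt or nuclease contamination. Third is hybrid loss during the longer incubation, since even "inactive" RNase H1 can cut slowly if magnesium is present.

Before using any coverslips, I'll check the protein by SDS-PAGE for free GFP near 27 kDa, spin it to look for a green pellet, and measure A260/A280, where 1 or above suggests nucleic acid. Then I'll run a gel shift with a labelled hybrid, alongside January's protein if any remains. Poor binding means repurifying with protease inhibitors, a 1 M salt wash and heparin. I'll also incubate hybrid for two hours at 37°C in blocking buffer, with and without probe, and run a denaturing gel. Cleavage in both implicates the buffer, while cleavage only with probe implicates the prep.

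Four coverslips then get one change at a time. The first repeats current conditions, the second returns to January's incubation time, and the third also uses fresh 3% nuclease-free BSA in magnesium-free PBS with 2 mM EDTA. The fourth matches the third but uses January's or repurified protein. Whichever step restores the signal identifies the fix. All four need the same drug treatment, probe concentration and exposure, and I'll measure nucleus and cytoplasm separately, since high background calls for less probe and more washing.

The last two get the best condition after pretreatment with E. coli RNase H or its buffer alone, washing with EDTA before probing. Real hybrid signal should drop.

If the probe binds but nothing stains, I'll prepare fresh cells fixed in ice-cold methanol for five minutes, with DRIP-qPCR as the fallback. I'll also sample camptothecin at 5, 15 and 60 minutes, because the rise can be transient.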